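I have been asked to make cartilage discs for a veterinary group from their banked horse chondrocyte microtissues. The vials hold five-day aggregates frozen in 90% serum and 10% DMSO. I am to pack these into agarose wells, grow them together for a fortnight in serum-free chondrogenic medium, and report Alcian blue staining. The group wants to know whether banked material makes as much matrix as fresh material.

I must keep protein high while removing the DMSO. Each thawed 1 mL vial goes into 10 mL of warm, DMSO-free 90% serum medium, then 50% and 10% serum for five minutes each, and finally a serum-free wash. Going straight to serum-free medium can kill surface cells, presumably through oncotic shock, the sudden loss of osmotic pressure from proteins. Those surfaces become lasting, glycosaminoglycan-poor seams that weaken staining even when overall viability is fairly high. The evidence is preliminary, so I will compare both thaws with never-frozen horse aggregates.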